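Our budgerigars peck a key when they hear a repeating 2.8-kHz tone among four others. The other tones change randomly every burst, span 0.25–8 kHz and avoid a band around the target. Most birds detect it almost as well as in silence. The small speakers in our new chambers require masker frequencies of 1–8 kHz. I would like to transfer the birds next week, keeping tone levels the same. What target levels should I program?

These thresholds arise from two demands: the target must be audible, and the bird must pick it out from the changing tones. Widely scattered tones can make the second demand easy. In human hearing, restricting them to about three octaves around the target can remove that advantage and cost roughly 20 dB, despite an unchanged protected band. Counting tones per octave would suggest only about 3 dB here.

The larger figure is tentative even for people and may not transfer to birds, so use it as headroom and check it.

First measure quiet thresholds in the new chambers. Then measure thresholds with four maskers within a third of an octave of 2.8 kHz, preserving level and timing. Take this as each bird's provisional threshold for the new range, and begin above it so that the bird keeps earning rewards. In an old chamber, alternate blocks of both ranges, adding a broad condition matched in tones per octave.

Your best birds may decline most, leaving the flock more alike. If quiet performance holds, do not assume they have forgotten their training.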